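Dear student,

Making hydrogen with light is a job that certain charged dyes do only as aggregates. Concentrated ascorbate, supplied to feed them electrons, can dissolve those aggregates and halt production, probably by ousting the ions that bind them.

Structural biologists, meanwhile, steady an ion channel with cholesteryl hemisuccinate and can then see no response to its ligand. The additive gathers in the surrounding detergent and probably takes the ligand's place. In both cases, a helper crowding the working molecules becomes a participant.

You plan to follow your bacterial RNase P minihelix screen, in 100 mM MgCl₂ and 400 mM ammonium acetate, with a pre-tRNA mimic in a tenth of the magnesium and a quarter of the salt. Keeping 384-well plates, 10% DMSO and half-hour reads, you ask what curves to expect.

Your plan also surrounds scarce reactants with a plentiful helper, whose weak effects can add up. DMSO is your ascorbate, and, like the stabiliser, it may erase the difference between treated and untreated samples. Expect sluggish controls and poor curves that make real inhibitors look unconvincing.

No analogy supplies the limits: RNase P can bear 30% DMSO in your screening conditions, but only about 2% in your follow-up. Titrate from zero to 10% with the mimic, and stay where the initial rate is undiminished. A 10 mM stock gives just 100 µM at 1%, so for higher doses try fresh solid in PEG 200, at 10% final, once you have checked solubility and the enzyme's tolerance.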